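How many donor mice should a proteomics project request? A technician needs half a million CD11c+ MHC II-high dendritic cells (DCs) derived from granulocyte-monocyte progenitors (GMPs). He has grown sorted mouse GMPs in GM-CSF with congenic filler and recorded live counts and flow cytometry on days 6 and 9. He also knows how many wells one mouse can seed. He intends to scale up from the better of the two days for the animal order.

**1. Why would his calculation request too many mice?**

Both counts precede the main wave of DCs. Days 6–9 suit monocyte-dendritic cell progenitors, whose DCs peak by about day 7. GMP-derived DCs peak after the second week, so he would be dividing his target by a yield that is far too low.

**2. What should he measure instead?**

He should run a 21-day pilot, replacing half the GM-CSF medium every three to four days and counting replicate wells on days 7, 14, 17 and 21. Yield per well is live cells × donor fraction × DC fraction among donor cells. The late DCs should be mostly CD32b-positive. Days 16–21 are a reasonable expectation for harvest, but the timing comes from one laboratory and needs this local check.

**3. How does he get the number of mice?**

He divides 500,000 by the product of peak yield per well, the fraction recovered after sorting, and wells seeded per mouse, then rounds up. The production cultures must be harvested on that same peak day.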